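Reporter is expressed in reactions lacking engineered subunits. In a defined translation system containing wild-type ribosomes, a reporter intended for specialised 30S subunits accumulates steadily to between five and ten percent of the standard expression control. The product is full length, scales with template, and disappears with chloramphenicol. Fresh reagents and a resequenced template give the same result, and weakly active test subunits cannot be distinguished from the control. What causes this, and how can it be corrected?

The wild-type ribosomes are almost certainly initiating on your reporter. Even published orthogonal Shine-Dalgarno sequences can leak this much, because an accessible start codon and bS1 binding can suffice. The likely routes, in order, are as follows.

1. The leader permits initiation with little Shine-Dalgarno pairing, especially if it is unstructured and A/U-rich. Remove enhancer elements and screen several leaders or another orthogonal pair.
2. The leader contains a cryptic wild-type site. Look for purine-rich stretches about 5 to 13 bases before the start codon and mutate them.
3. A nearby in-frame start gives an apparently full-length product. Recode it or its upstream binding site.

To distinguish these, run two variants with wild-type ribosomes alone. If signal survives changing the intended start to a stop codon, initiation is at another site. If it needs that start but survives replacing upstream purine-rich stretches, the first explanation is likeliest.

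The most direct correction, if your system allows, is to replace the wild-type ribosomes with purified 50S plus test 30S. Check the 50S alone, since residual 30S is common. Otherwise, titrate ribosomes and template downward, choosing the best ratio of signal with and without active engineered subunits.

You can also complement both the standard strong Shine-Dalgarno and the 16S anti-Shine-Dalgarno, preserving spacing and supplying bS1. The pyrimidine-rich site pairs poorly with wild-type 16S, which can cut leak to background. These subunits still read other messages, which is fine for detection. Leak varies between systems, so retest with wild-type and engineered subunits separately.

As a fallback, build spectinomycin resistance (16S C1192U) into the engineered subunits and titrate the drug, starting near 100 µM, to suppress wild-type translation.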